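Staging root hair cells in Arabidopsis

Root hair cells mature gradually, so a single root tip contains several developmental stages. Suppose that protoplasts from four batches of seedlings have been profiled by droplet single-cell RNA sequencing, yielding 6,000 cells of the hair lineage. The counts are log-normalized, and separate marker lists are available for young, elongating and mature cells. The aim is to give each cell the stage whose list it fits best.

Use Adjusted Neighborhood Scoring (ANS) by default, because it matches each marker to controls of similar abundance. Scanpy's `score_genes` draws controls from 25 expression bins, and the highest bin is too broad to match abundant markers. Each list acquires its own offset, which can sweep neighboring stages into one label even when the lists share no genes.

1. Combine hair cells from all batches, and order genes by mean log-normalized expression.
2. Discard markers among the top 50 genes, which cannot be matched.
3. For each list, take its genes out of the ordering, and average the gene means in every window of 100 consecutive genes.
4. Give each marker, as controls, the window whose average lies nearest its own mean.
5. Within each cell, subtract mean control expression from each marker's expression, and average over the list.
6. Assign the stage with the largest score.

Confirm that each score averages near zero. Scores are relative to the cells included, so they cannot prove that a stage is present. Retain the continuous values for cells between stages.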